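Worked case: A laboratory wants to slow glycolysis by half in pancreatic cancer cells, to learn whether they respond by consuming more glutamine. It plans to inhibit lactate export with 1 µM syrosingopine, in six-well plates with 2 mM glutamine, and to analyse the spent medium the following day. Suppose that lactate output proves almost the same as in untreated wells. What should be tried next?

The plan tries to turn down a supply by constricting its drain. As in a basin under a running tap, the level rises until the smaller opening passes the same flow. The method works only if the rising level acts back on the tap.

Glycolysis is the tap, and in pancreatic lines it can be quite indifferent to the level of lactate. Even a 90% loss of permeability may leave sustained output intact. The natural next move, a tenfold higher dose, may give just a small decrease while acidifying the cells. Any change in glutamine use might then be a response to acidity, mistaken for a response to reduced glycolysis.

Compensation is not seen in every laboratory or line, so first establish whether it is happening. Equilibrate dye-loaded cells with 30 mM lactate for five minutes, withdraw it rapidly with drug still present, and calculate permeability from the initial pH rise, intrinsic buffering capacity and starting gradient. In parallel, follow output and intracellular pH for about 16 hours in strongly buffered medium.

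If permeability has barely changed, revisit the drug and the transporter isoform, accepting only doses that preserve intracellular pH. If permeability has fallen substantially while sustained output has not, the cells are compensating, and the laboratory should slow glycolysis another way, such as by restricting glucose.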